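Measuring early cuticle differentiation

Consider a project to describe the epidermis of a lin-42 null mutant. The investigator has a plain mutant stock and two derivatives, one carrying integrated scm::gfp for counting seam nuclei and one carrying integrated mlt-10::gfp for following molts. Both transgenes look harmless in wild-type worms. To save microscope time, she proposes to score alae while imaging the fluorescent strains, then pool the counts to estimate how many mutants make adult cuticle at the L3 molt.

Every animal in the proposed sample carries a multicopy hypodermal reporter, and both reporters can suppress the trait being measured. Unmarked lin-42 nulls almost always make some precocious alae. With mlt-10::gfp, expect a minority to do so, and with scm::gfp, hardly any. The extra promoters may soak up a necessary factor, although this idea is untested.

Healthy wild-type carriers prove little, since they have no early alae to lose. Nor does the normal count of 16 seam cells per side exclude suppression. Each reporter must be tested in the mutant.

1. Begin with the plain stock. DIC optics show alae without fluorescence. Classify them as absent, partial or complete, because overall penetrance can conceal differences in completeness.
2. Raise all strains alike, hatching eggs onto food at low density, as starvation also weakens the phenotype. Roughly three quarters of nulls arrest young, so plate more than four times the number required.
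3. Follow individuals through their molts to validate staging. In nulls that continue growing, vulval invagination identifies the L3 molt.
4. Score each marked strain beside the plain stock, without pooling. Apply Fisher's exact test to both the any-alae and complete-alae fractions. Around 20 animals per genotype reveal a collapse, whereas estimating a fraction near one half within ten percentage points takes around 100.
5. If a reporter changes the outcome, count cells in the marked strain and score alae in the plain one, or test a replacement. Try elt-5::his-24::mCherry first. Although also hypodermal, it appears to leave alae largely unchanged.
6. Confirm any later claim of genetic suppression or rescue without the reporter. For weak rescue by a multicopy transgene, include a promoter-only array.

The evidence is confined to one phenotype of one null allele. It does not show that seam counts are distorted, and other mutants or single-copy reporters need their own comparison.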